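Seeing few plant cells with both of two viral reporter colours, you might conclude that very few genomes founded each infection. Yet doubles also become scarce when one colour contributes less. A calculation that insists on equal shares can explain this only by lowering the founder number. Whenever an uncertain input is declared known, another estimate inherits its error.

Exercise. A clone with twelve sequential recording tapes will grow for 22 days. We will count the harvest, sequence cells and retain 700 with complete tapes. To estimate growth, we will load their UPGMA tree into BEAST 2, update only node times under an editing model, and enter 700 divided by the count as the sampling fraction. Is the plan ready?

Solution. The plan admits no doubt about two of its inputs, so growth must absorb any mistake in either. Both topology and sampling fraction match the assumed colour shares, although their biases need not point the same way. From the little evidence available, fixing the fraction can lower growth, while re-dating a frozen UPGMA topology can more than double it, probably because misgrouped cells force early splits. We could report impossibly quick doublings, and cannot rely on the errors cancelling.

Change the plan so that topology and times are inferred jointly, with the origin at 22 days. If computing is short, rescale the UPGMA tree linearly to that height and leave its dates alone. Estimate the sampling fraction, compare with a run that fixes it, and test each net growth rate, r, by setting exp(22r) beside the harvest count.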